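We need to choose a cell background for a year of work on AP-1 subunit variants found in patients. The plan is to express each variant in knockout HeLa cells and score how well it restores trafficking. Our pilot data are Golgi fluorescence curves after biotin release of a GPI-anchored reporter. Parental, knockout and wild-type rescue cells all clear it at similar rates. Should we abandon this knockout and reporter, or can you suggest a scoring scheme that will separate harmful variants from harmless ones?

Keep them for now, but do not score variants from these curves. Cells lacking AP-1 can empty the Golgi through microtubule-dependent tubules that carry normally separated cargoes together. A completely inactive variant could therefore look harmless. First find out whether closing that route reveals a defect to rescue.

1. Split parental, knockout and wild-type rescue cells between vehicle and 10 µM nocodazole. Begin four hours before biotin and continue throughout. Make sure the stacks scatter and parental cells still export.

2. Collect two-hour movies, using a Golgi marker to capture every stack. Time arrival independently so that slow delivery is not scored as slow departure.

3. From each peak, fit F(t) = A·exp(−t/τ) + C. Record the fraction retained for curves that never fall.

4. Calculate τ(knockout)/τ(parental) in both conditions over independent experiments. A ratio that rises in nocodazole suggests masking. Expect a gap of about twofold at most, and plan replication accordingly.

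5. Require the wild-type subunit to close that gap. Then test variants at matched expression and, using the nocodazole values, calculate rescue = [τ(knockout) − τ(variant)]/[τ(knockout) − τ(wild-type rescue)]. One means full rescue and zero means none. If no reproducible gap appears, this score is unusable.

6. Add a carrier readout with microtubules intact. Release the cation-dependent mannose 6-phosphate receptor in a second colour, and count tubules and how often they contain both cargoes. Mixing has been examined in few cells, so validate it in your own knockout and rescue lines.

7. For variants that retain cargo, use Rab11 and high-resolution imaging to distinguish the trans-Golgi network from attached recycling endosomes, which an ordinary mask can include.

This score ranks variants by their support of microtubule-independent export under an artificial condition. It does not measure their share of normal traffic or establish that they cause disease.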